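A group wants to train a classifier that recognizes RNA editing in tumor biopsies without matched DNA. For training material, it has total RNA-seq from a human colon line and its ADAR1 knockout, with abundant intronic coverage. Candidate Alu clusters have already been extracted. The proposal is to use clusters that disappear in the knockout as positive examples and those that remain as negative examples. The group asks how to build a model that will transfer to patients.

The model inherits its labels, so begin with what produces a G at a reference adenosine. Define E = G/(A+G) for a cluster. Let b be the background from variants, misalignment and sequencing errors, assumed equal across genotypes. Let t be normal editing and r the editing ADAR2 sustains alone. Then:

E(wild type) = b + t

E(ADAR1 knockout) = b + r

The proposed labels assume r = 0. Yet r can approach half of t, with most residual editing in introns, so the model could learn to reject real intronic edits. Isolating b requires sequencing an ADAR1/ADAR2 double knockout:

E(double) = b

Hence 1 − E(double)/E(wild type) = t/(b + t), the enzymatic fraction of the signal. Train with values of at least 0.85 as positives and values near zero as negatives, omitting intermediate or poorly covered clusters. The single knockout supplies only ADAR1 dependence, (t − r)/t.

Published evidence on the size of r is mixed. Check yours by calculating E(ADAR1 knockout) − E(double), and keep unexplained persistent clusters unlabeled until then.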